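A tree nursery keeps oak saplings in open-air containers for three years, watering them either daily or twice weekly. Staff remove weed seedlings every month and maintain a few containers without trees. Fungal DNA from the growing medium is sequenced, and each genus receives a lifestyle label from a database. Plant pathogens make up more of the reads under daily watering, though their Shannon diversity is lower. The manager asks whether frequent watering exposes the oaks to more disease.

**1. How does a container come to have a high pathogen share?**

Its medium collects DNA from fungi associated with everything growing there. The database labels a genus a pathogen if it typically attacks some plant, and those reads are summed. Mosses and liverworts colonise old containers and survive ordinary weeding, so their parasites can enter the sum. A single such fungus can create a watering effect, or hide one, which is why the total cannot answer the manager.

**2. What should the analyst do before offering an explanation?**

Begin by scoring moss, liverwort and weed cover in every container, including the treeless ones, using photographs if necessary. Break the guild into variants and genera, and calculate for each:

Contribution = (taxon's mean share with daily watering − its mean share with twice-weekly watering) / (the same difference for the whole guild).

Test genera separately with negative binomial models, allowing for sequencing depth and controlling the false discovery rate.

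The next two steps matter most. Verify the leading contributors' identities and read their host records, sorting them into plausible oak pathogens, generalists and specialists on other plants. Then refit abundance and diversity without the dominant taxon and without those specialists, reporting effect sizes both ways. Diversity needs this because one flourishing fungus lowers evenness.

**3. Suppose one variant carries the effect and never appears in treeless containers. What follows?**

The result should be described as that variant's response. Its absence doesn't establish oak as its host, because saplings also change shade, moisture and what grows beneath them. If it is a moss specialist, there is no clear evidence of greater pressure on oak. If it is a known oak pathogen, it deserves attention, as would an effect persisting across several oak pathogens.

Evidence that moss parasites cause such patterns is thin and comes from grass pots. Check locally by sequencing moss and oak tissues separately and testing whether the variant tracks moss cover.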